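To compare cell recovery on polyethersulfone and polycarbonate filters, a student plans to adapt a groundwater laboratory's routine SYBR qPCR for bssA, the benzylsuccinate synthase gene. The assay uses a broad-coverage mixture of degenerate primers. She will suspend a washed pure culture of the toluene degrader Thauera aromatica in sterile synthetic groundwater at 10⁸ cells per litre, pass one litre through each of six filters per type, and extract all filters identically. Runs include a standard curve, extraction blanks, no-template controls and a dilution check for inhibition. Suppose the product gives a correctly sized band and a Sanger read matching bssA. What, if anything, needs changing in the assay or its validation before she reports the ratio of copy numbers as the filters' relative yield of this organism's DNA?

The quantity to be reported is a ratio of bssA copies from one organism on two filter types, so I need to find an error that acts unequally on the two.

Degenerate primers are my first suspect. Only part of the mixture will match T. aromatica well, which could lower efficiency and bias absolute counts against a different standard. But both sets of extracts contain the same target sequence, so a constant bias divides out, and the standard curve covers efficiency and working range. Gene copies per cell cancel too, since the culture is shared.

Could SYBR be counting something else? In real groundwater I'd worry about related genes, with each filter retaining a different community. Here there is one organism in sterile medium, and the band and sequence identify the dominant product. Sanger sequencing wouldn't exclude a little primer-dimer, so I'll estimate the template. Each filter receives 10⁸ cells. Even at 1% recovery, with 1% of the extract per reaction, that gives about 10⁴ copies, well above where dimers should compete. The no-template controls would show how early they appear.

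The membranes could release or carry over different amounts of inhibitor. That wouldn't cancel, but the dilution check tests for it, and the extraction blanks cover contamination.

They could also give up cells and DNA differently, since polyethersulfone traps material within its matrix while polycarbonate holds it on the surface. That would confound a claim about cell retention alone. She is reporting DNA yield, though, and release during extraction is properly part of that. Six filters per type will supply the uncertainty on the ratio.

I find nothing that needs changing in the assay or its validation. She can go ahead as planned and report the ratio as the filters' relative yield of T. aromatica DNA with this extraction.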